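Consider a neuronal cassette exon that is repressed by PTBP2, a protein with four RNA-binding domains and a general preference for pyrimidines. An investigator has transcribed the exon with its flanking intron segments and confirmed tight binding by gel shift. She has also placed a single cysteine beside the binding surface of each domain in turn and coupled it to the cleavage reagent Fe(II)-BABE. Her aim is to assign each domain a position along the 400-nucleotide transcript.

Put 9% (v/v) splicing-competent nuclear extract in the binding reaction, and supply conjugate at roughly ten times the RNA concentration. Purified components serve well for folded RNAs, but an unstructured transcript gives PTBP2 many incidental places to bind and cleave. Proteins in the extract probably occupy those places, and the fall in background can outweigh radical scavenging. Reticulocyte lysate is no substitute, since its catalase destroys the peroxide.

1. Choose a fragment with few binding sites, because multiple copies bound in alternative registers may yield few strong cuts. Heat it briefly to 95°C and snap cool it.
2. Assemble reactions of about 33 µL containing 0.1 µM RNA, 20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂ and the extract. Include 1 mM ATP and 20 mM creatine phosphate, although neither has been shown to be essential.
3. Add conjugate to 0.9 µM in one set and 1.2 µM in another. These amounts suit a Kd near 10 nM. Prepare matching extract reactions with mock-conjugated cysteine-free protein.
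4. Hold at 30°C for 30–45 minutes, then chill for 5–10 minutes.
5. Introduce fresh ascorbic acid (5 mM final) and H₂O₂ (0.025% final), and leave for 10 minutes on ice.
6. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA and perform primer extension.
7. Normalize lanes to invariant background bands and calculate R = conjugate intensity / control intensity. A cut is strong when R is at least 2 and weak when it is 1.2–2. Replicate the weak ones.

These conditions rest on narrow, qualitative evidence. Vary the conjugate dose with and without extract, and adopt whichever reproducibly maximizes R. Confirm that the variants still repress the exon and that mutating a domain's binding surface or RNA site abolishes its cuts. Even a strong contact may be dispensable for repression.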